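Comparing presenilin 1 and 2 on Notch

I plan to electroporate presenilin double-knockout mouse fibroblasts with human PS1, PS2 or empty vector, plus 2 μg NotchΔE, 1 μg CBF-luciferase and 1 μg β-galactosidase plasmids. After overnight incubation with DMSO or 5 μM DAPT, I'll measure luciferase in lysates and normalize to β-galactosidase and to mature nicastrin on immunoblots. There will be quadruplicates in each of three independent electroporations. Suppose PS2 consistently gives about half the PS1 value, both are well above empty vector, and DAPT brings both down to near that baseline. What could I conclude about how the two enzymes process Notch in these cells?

Let's draw the chain: presenilin assembles into γ-secretase, the enzyme releases the Notch intracellular domain, and that drives luciferase. The empty-vector and DAPT results tie our signal to cleavage by the presenilin we added.

Could the reporter distort the comparison? Both enzymes release essentially the same fragment from the same substrate, in the same cells, so we read both off one response curve. That curve may bend, and the bend doesn't cancel in a ratio, but more fragment should still give more light. Saturation would tend to understate the gap in raw signal. It could create a false gap after normalization if both signals reached a ceiling and PS2 had twice the mature nicastrin, but we would see that in the unnormalized numbers. Otherwise, curvature affects the size of the difference and leaves its direction intact.

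Now let's look at the denominators. Nicastrin maturation requires presenilin, so the mature band is a reasonable measure of assembled enzyme for either version. However, it comes only from transfected cells, so dividing by both it and β-galactosidase corrects for delivery twice. To explain our result, PS2 would need about twice the delivery of PS1 in all three electroporations. With the same cells and matched DNA amounts, that is unlikely, and the β-galactosidase values would reveal it. We should compare empty vector using β-galactosidase alone, since it has almost no mature nicastrin.

We can therefore conclude that both presenilins support DAPT-sensitive Notch cleavage, and that PS2 yields less Notch signaling per assembled complex, about half by this reporter. The likeliest reading is that PS2 complexes process NotchΔE less effectively in these cells. That includes access to substrate, since PS2 favors late endosomes and lysosomes, so it need not mean a twofold difference in intrinsic catalytic rate.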